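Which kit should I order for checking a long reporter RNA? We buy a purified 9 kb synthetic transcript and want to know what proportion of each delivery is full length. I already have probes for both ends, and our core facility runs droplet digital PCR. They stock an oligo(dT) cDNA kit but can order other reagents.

Try a one-step RT-ddPCR kit. With Poisson-corrected linkage, it can nearly match electrophoresis at this length, whereas oligo(dT) or hexamer cDNA can disconnect the ends. Linked copies per droplet equal ln[q0/(q5 × q3)], using the double-negative, 5′-negative and 3′-negative droplet fractions. Divide by the average copies per droplet of the two ends.

Both workflows can make whole RNA appear broken, and labs differ for unexplained reasons, so validate with RNA of known integrity.

For overlapping cellular transcripts below about 3 kb, instead partition SuperScript IV cDNA made with one gene-specific 3′ primer.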